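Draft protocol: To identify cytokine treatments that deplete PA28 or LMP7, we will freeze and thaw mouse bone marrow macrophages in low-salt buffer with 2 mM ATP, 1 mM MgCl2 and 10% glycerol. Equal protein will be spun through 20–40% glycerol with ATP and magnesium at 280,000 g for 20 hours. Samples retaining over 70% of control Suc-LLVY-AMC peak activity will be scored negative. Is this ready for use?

Comments: The scoring rule assumes that a shared signal must drop when one contributor leaves. That need not happen if others carry most of the signal or take over the empty position.

Macrophages without PA28α/β can give an almost full peak, possibly owing to 19S-capped proteasomes. Those without LMP7 incorporate β5, and reports disagree, for no known reason, on whether cleavage decreases, persists or increases. Your negatives could thus include complete losses.

Activity alone cannot exclude depletion of either protein, and with results mixed between labs, it needs checking locally. Keep the separation and amend the rest:

1. Before screening, process replicate wild-type, PA28-deficient and LMP7-deficient macrophages.
2. Assay fractions with 100 μM substrate for 30 minutes at 37°C. Sum the peak, expected near 31–33% glycerol, and divide by wild type.
3. Replace the 70% rule with whatever limits those controls support, in either direction.
4. Blot every sample for PA28β and LMP7, and score depletion from the blots regardless of activity.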